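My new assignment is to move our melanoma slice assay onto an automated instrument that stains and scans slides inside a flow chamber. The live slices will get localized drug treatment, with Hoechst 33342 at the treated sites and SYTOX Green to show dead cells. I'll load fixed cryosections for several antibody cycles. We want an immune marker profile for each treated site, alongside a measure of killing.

I need to think about when the chamber fills. If the instrument primes with buffer before scanning, even its baseline image comes too late. Hydration sends both of these live-applied dyes into all the nuclei of a fixed tumor section, and automated buffer delivery is still hydration.

So killing gets measured before fixation, from SYTOX Green on the rinsed, uncut slice. I won't substitute counts from dry sections, whose reliability is an open question. After cutting across the treated sites, I'll take the bare, dry slides to our ordinary fluorescence microscope and capture Hoechst along with the entire tissue edge. Only then will I load them.

The instrument can use a nuclear counterstain to register its own cycles, but I'll attach that stack to my dry image by the shape of the tissue, keeping immune markers out of the fit. This gives a usable overlay with no established accuracy, so I'll avoid claims about single cells at a boundary. Each site's coordinates will come from the middle of its dry Hoechst band.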